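Can a deletion be trusted to remove only what it was designed to remove? Plant pathologists delete secretion signals from fungal proteins to keep them inside cells, where immune receptors can detect them. With an unusually long predicted signal, detection sometimes vanishes instead, possibly because the missing stretch also supported stability or recognition. A part named for one job may be doing another.

**Worked case**

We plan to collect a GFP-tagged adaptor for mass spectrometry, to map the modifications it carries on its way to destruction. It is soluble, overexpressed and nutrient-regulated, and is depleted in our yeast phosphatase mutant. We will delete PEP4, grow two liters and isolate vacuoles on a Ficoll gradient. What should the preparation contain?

Like the secretion signal, Pep4 is being removed for its best-known job, and a second may go with it. Here that is amino acid supply, which possibly sustains the signal marking the adaptor for destruction. The vacuoles could therefore contain little adaptor, while the protein recovered elsewhere might lack the very marks being sought.

A PEP4 deletion can raise a protein to roughly wild-type levels with no indication that it enters the vacuole, so run a small pilot. Use CMAC staining to locate the rescued adaptor. Examine the Pep4-containing mutant for luminal fluorescence and a free GFP band around 27 kDa. Compare both strains' extracts with and without phosphatase, since faster migration after rescue may mean lost phosphorylation. Scale up only if the adaptor reaches the vacuole and its modification appears preserved.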